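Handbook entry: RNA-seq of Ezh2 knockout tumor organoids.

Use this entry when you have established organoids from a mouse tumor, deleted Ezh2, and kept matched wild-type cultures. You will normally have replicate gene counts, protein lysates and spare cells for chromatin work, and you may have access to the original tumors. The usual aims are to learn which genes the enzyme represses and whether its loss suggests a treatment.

1. Take your expectations from the culture format you are using. This matters most. In KRAS-driven, Trp53-null lung adenocarcinoma, deletion activates Hox genes in monolayers, but they remain silent in tumoroids and tumors. The likely reason is that null tumoroids hold on to H3K27me3 at Hox and other master-regulator promoters. In comparable organoids, expect the response in tissue-lineage genes that lose the mark, such as lung Foxp2.

2. Include monolayers and sorted tumor cells where possible, and compare genotypes within each. Opposing responses can cancel in a pooled analysis. Measure cell cycle states too, since slow division may help EZH1 sustain the mark, though this has not been established.

3. View Hox counts before filtering. Record silent genes as unexpressed and disregard their fold changes, because ratios of near-zero counts are noise.

4. Establish the knockout by blotting for EZH2 and global H3K27me3. Using Hox induction as the test could make you discard a good line.

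5. Map H3K27me3 in the organoids, because a global decrease does not reveal which loci keep it. Select genes induced in both organoids and sorted tumors (log fold change above 0.5, FDR below 0.05) whose peaks are lost or reduced at least twofold. Expect only a minority of all differentially expressed genes to show that loss.

6. Re-express wild-type and catalytically inactive EZH2 in parallel. Repression by the active enzyme alone supports dependence on methylation.

7. Evaluate drugs in 3D and in vivo, since flat cultures may conceal effects such as increased BET inhibitor sensitivity. Keep treatment durations comparable.

The Hox guidance derives from one mouse model, and the roles of medium and geometry have not been separated. Recheck it in other tissues using steps 2, 3 and 5. Do not assume it applies to Eed or Suz12 deletion, which disables all PRC2, or to EZH2 inhibitors, which can strip more peaks than deletion.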